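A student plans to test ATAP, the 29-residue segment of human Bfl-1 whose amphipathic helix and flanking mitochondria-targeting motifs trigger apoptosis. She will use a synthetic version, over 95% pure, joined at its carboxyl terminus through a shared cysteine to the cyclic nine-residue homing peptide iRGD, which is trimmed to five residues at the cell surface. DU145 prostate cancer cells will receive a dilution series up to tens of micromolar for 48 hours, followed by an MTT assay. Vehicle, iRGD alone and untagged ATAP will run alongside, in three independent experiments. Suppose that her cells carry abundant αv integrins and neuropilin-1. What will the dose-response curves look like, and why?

The outcome depends on getting ATAP into the cell and then onto mitochondria. The iRGD ring binds αv integrins, and cleavage exposes a carboxyl-terminal CRGDK motif that binds neuropilin-1 and triggers uptake. Her construct has the right orientation, since ATAP stays attached to that fragment, and her cells have both receptors.

I did wonder whether the remnant could spoil the neighbouring mitochondrial targeting motif. To change the result, it would have to largely prevent membrane insertion. But this kind of targeting depends on a moderately hydrophobic helix flanked by basic residues, and both are retained. With the cysteine shared, the addition is essentially RGDK, which is short, flexible and slightly positive. It might shift potency, but it is unlikely to abolish killing.

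The other possibility is that an RGD peptide loosens attachment, so cells lost during medium changes read as dead by MTT. That could contribute at the highest doses, but it is unlikely to mimic a full killing curve, and her iRGD-only arm will reveal it.

I would expect ATAP-iRGD to give a descending sigmoidal curve, with half-maximal loss of signal at roughly a few to ten micromolar and low viability at the top doses. Internalised peptide that reaches the cytosol should permeabilise the mitochondrial outer membrane, releasing cytochrome c and activating caspases. Vehicle should stay near 100%, and iRGD alone should be nearly flat because it carries no toxic cargo. Untagged ATAP should also be flat or shifted far to the right because it enters cells poorly, perhaps with a dip at the highest concentrations from its amphipathic character. Her design should show that separation clearly, and a caspase or annexin V measurement would confirm that the lost MTT signal reflects apoptosis.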